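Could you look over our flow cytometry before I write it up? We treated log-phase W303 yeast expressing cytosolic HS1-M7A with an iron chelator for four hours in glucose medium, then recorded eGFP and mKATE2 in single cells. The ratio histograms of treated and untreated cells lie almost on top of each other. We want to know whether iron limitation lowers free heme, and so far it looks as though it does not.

Reporting "no change" could mistake an empty sensor for stable heme. M7A's familiar mid-range baseline belongs to Hap1-defective S288C strains. W303 has functional Hap1 and normally keeps M7A nearly empty, however many cells you count. Confirm your HAP1 genotype and repeat with HS1, which should start near 70% occupancy. Calibrate on the cytometer with heme-depleted cells and permeabilized, hemin-saturated cells, calculating occupancy as (R − R_empty)/(R_full − R_empty), where R is eGFP/mKATE2. Evidence for these baselines is limited, so first read both sensors untreated and keep whichever has more room to fall relative to noise.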